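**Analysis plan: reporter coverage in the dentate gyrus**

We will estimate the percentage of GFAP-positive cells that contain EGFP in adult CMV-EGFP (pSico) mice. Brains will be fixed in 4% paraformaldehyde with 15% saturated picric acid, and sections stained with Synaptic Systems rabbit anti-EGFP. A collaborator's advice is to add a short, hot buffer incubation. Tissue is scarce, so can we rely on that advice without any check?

We can adopt it without a pilot. With this reporter, fixative and antibody, routine staining leaves dentate astrocytes faint despite bright neurons, and heating makes their staining much stronger and consistent. The mechanism is unsettled, but our count doesn't depend on it. Scoring does still require a control for background and GFAP crossover. All sections, including transgene-negative ones, will be heated in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes) before primary antibodies, then co-stained and imaged identically. Only astrocytes exceeding that control will be scored positive.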